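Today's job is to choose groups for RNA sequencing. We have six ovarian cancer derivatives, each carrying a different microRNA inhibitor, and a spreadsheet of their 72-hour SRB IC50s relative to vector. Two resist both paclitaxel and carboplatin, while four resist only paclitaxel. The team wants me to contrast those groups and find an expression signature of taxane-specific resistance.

Each number in that spreadsheet comes from the protein left attached after three days. With a slow drug like carboplatin, that probably includes arrested cells that will die later. A derivative labeled "paclitaxel only" could therefore be strongly carboplatin resistant, and my signature would rest on wrong labels. Neither reproducible IC50s nor the paclitaxel shifts rule this out. Some carboplatin resistance does show early, but the two positives don't clear the other four.

Before ordering libraries, I'll retest all six against vector at both 72 and 120 hours, three times independently. I need lower doses, seeding that allows five days of growth, and a plate fixed at dosing. Each line gets normalized to its own untreated wells, and each duration gets its own IC50(inhibitor)/IC50(vector) with a confidence interval.

Any late resistance that survives growth correction and holds up in a colony assay moves that derivative into the cross-resistant group. Too little is known about this masking to predict how many will move, if any. I'll label the rest "no carboplatin shift detected through 120 hours."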